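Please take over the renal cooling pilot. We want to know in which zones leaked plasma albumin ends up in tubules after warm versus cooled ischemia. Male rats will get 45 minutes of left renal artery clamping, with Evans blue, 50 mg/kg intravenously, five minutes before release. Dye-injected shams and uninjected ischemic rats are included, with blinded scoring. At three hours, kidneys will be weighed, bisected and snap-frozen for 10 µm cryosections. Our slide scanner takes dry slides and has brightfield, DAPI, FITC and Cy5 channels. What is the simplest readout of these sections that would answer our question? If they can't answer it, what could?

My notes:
I need to see albumin inside tubules and assign it to cortex, outer stripe, inner stripe or inner medulla. Extracting the dye would lose that anatomy, and kidney weight mostly reflects swelling. Brightfield might show dense blue casts, but 10 µm is a short path for absorbance, so I'd miss weaker deposits. Albumin-bound Evans blue also fluoresces, exciting near 620 nm and emitting near 680 nm, which suits our Cy5 channel.

Does needing dry slides hurt? It probably helps. Washing or aqueous staining could carry soluble albumin out of unfixed lumens, whereas quick drying leaves it about where it froze. I can do without a counterstain, since proximal tubules autofluoresce well in FITC, and that plus brightfield should give me tubular outlines and zone boundaries.

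Is the dye still reporting albumin at this dose? Fifty milligrams per kilogram works out to roughly three dye molecules per plasma albumin. Albumin has several binding sites, so most should be bound, and the injected shams will show what healthy tubules take up anyway. Could necrotic debris or blood imitate the signal? Native fluorescence is usually weak in the far red, and the uninjected ischemic kidneys measure exactly that background.

What holds my attention longer is trapped plasma. These kidneys aren't being flushed, and the outer medulla congests after clamping, so a bright zone could mean full capillaries or interstitial leak. Cooling may change that too, which makes mean zone intensity misleading. But rat tubules are tens of micrometres across, and a filled lumen ringed by epithelium looks different from thin capillaries or bundled vasa recta. Counting tubules should deal with it.

I'll air-dry the sections and scan them unstained in Cy5, with FITC and brightfield for anatomy, using one unsaturated Cy5 exposure throughout. The blinded scorers will record the fraction of tubular profiles containing dye in each zone, and I'll compare warm with cooled by rat. I'm fairly confident these sections will answer the question as planned.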